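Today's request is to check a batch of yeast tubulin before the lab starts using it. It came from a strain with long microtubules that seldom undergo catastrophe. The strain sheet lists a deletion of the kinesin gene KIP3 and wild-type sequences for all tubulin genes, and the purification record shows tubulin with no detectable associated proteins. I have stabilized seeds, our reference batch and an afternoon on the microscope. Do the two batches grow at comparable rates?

Seeds give readable growth only between two concentrations: the one at which elongation begins and the one at which tubulin starts assembling in solution. A tubulin mutation that favors assembly can push that interval below the normal one. For such a protein I would search far downward with pure dilutions and compare slopes if the intervals were separate. My last resort would be a half-and-half mixture with wild type, at matched totals where the wild-type share could not grow alone.

Rare catastrophes brought that to mind, but the alteration here is a missing kinesin that normally promotes catastrophe. The tubulin itself is wild type and has been purified away from its regulators. The cellular phenotype therefore gives me no reason to expect a shifted interval.

I will do the ordinary batch check, running new and reference tubulin side by side at 0.5, 0.7 and 0.9 µM in the same buffer at the same temperature. Then I will fit v = kC − b and compare the slopes and the rates at each concentration. Spare chambers go to independent repeats.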